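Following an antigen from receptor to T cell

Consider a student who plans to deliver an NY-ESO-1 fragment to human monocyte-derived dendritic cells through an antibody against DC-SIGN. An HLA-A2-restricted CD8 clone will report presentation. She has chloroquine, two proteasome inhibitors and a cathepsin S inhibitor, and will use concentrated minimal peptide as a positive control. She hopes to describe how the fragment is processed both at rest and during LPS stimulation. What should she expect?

She should be prepared for two different answers. A DC-SIGN-targeted antigen can resist proteasome and cathepsin S inhibitors in resting cells, yet its presentation can become sensitive to them when LPS is given alongside it. The reason is unsettled. Antigen might be exported to the cytosol, or proteasome activity or fresh MHC-I might become limiting. Whether her fragment shows the shift has to be tested.

She should also expect that her positive control could conceal a change. Chloroquine can reduce surface MHC-I on these cells while responses to minimal peptide look normal. This rests on narrow evidence, for HLA-A2 after three hours at 25 µM. Concentrated peptide may mask a shortage that matters, or the loss may be too slight to affect presentation.

The experiment begins with two sets of wells, one receiving antigen alone and the other antigen together with 100 ng/ml LPS. Within each set, cells receive 0.25 µM epoxomicin, 10 µM MG132 or 5 µM cathepsin S inhibitor, starting 30 minutes ahead of a three-hour pulse and continuing through it. Chloroquine, vehicle and peptide wells run alongside.

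Companion wells, matched for dose, time and activation, are stained for HLA-A2 and viability. The proteasome and cathepsin S inhibitors leave HLA-A2 intact over three hours at these doses, but the stain is cheap and belongs with every drug used to argue for a route.

The assay cells are then washed and mixed with T cells. CD107a/b is measured after 45 minutes and interferon-γ after 16 hours. Cathepsin S inhibition can look stronger in the first measurement, whereas enhancement by LPS may appear only in the second.

Where a drug spares HLA-A2, viability and peptide recognition, she can read inhibition as impaired processing. Where HLA-A2 declines, her first follow-up is peptide at a subsaturating dose matched to the antigen response. An intact response favors processing, subject to independent confirmation. If that response declines as well, she should describe presentation as drug-sensitive and assign no route from that drug alone.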